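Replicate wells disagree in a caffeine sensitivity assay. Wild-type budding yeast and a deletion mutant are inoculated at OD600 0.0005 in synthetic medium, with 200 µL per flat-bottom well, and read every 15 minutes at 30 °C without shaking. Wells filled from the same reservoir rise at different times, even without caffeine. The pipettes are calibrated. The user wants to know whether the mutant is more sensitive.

The usual response is to blame dispensing or evaporation, since a thousand founders should vary by only 3%. That calculation ignores position. Thinly seeded yeast settle into separate microcolonies, which the beam samples unevenly.

Reseed to obtain a continuous lawn. Mix 100 µL of log-phase cells at cuvette OD600 0.02 with 100 µL of double-strength caffeine, pipetting gently three to six times, and leave shaking disabled. The resulting 0.01 may need adjusting for your reader. Compare several densities, using at least four wells for each, and accept the lowest with superimposed traces and uniform floors.

Examine treated and untreated wells after a day. Dots need more cells, heaps need more liquid or fewer reads, and empty centers need gentler, more thorough mixing.

Run ten twofold dilutions from twice the agar dose. When untreated wild type leaves exponential phase, typically at 16–20 hours, normalize each strain's ODs to its caffeine-free control. Compare IC50 values from y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 concentration and H is the slope.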